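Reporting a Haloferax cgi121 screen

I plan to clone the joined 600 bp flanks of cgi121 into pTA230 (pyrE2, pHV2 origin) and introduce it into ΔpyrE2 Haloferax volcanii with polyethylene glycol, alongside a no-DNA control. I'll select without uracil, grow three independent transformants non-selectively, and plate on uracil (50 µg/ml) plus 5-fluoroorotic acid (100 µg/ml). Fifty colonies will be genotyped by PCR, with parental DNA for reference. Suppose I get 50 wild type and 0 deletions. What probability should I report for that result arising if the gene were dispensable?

Pop-in/pop-out deletion depends on a plasmid that cannot replicate, so that selection without uracil forces it into the chromosome. Your pTA230 carries the pHV2 origin and replicates freely. Transformants will grow without integrating it, and 5-fluoroorotic acid will select cells that have simply lost it, leaving cgi121 untouched.

The probability of 50 wild type and no deletions is therefore close to 1 even if the gene is dispensable, and the result says nothing about essentiality. The tempting figure, 0.5^50 or about 10^-15, assumes integration followed by independent, unbiased excisions. Move the flanks into a non-replicating vector such as pTA131, confirm integration by PCR, and then repeat the counterselection.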